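A fluorescent tag, snipped off in the yeast vacuole, reports recycling of the endoplasmic reticulum. The chemical DTT stimulates recycling but probably also hinders the snipping, so a strong response can look weak.

In malaria screens, damaged parasites count as killed only once liver cells clear them. At doses toxic to those cells, counts often rebound, possibly because clearance fails. Both readouts need cellular work that the treatment may interrupt.

**Exercise.**

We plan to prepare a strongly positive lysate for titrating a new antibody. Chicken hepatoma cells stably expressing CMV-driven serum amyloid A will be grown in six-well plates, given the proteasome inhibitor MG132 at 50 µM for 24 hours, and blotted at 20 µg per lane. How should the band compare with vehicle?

**Solution.** The band also needs work from treated cells, and interrupted work means lost signal. Here the work is supplying transcript, which precedes the signal's protein, so we must check synthesis instead of clearance. Expect a weaker band, which could get a good antibody rejected.

Despite the constitutive promoter, this treatment can lower transgene mRNA and cut the protein severalfold in cells and medium. The evidence is narrow and the mechanism unknown. Pilot 1–10 µM for 2–8 hours against vehicle, measuring transgene mRNA alongside each blot. Choose the mildest condition that accumulates polyubiquitin while preserving transcript and viability, and use it only if the band actually strengthens.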